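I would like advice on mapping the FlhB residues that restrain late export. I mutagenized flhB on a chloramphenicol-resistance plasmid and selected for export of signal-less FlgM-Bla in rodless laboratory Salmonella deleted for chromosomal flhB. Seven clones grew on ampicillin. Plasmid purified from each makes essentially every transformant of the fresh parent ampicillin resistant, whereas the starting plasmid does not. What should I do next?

Most people would sequence the flhB inserts first, and here that is right. Chromosomal secY (prl) mutations and partly defective fliP, fliQ or fliR pores become a concern when you collect rare spontaneous survivors after masking the common class. Your resistance travels with the plasmid into a fresh host, so such mutations cannot explain it. Sequence all seven inserts, rebuild changes singly wherever an insert has several, and compare ampicillin MICs with the starting plasmid. Then map the responsible changes onto FlhB, noting which affect its cleaved domain.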